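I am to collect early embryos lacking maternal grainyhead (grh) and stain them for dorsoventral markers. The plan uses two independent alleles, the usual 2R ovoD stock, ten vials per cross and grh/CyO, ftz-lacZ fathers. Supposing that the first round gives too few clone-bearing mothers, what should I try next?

Both crosses depend on one stock that I'm assuming is otherwise normal. A standard background with a missing function can make a feasible experiment look hopeless. An antiviral can fail that way in mice lacking interferon receptors, possibly because it needs that pathway.

My weak link is the ovoD chromosome, which is lethal over grh, probably through insertion in the gene. Scaling up would only persuade me to abandon good alleles.

I'll make hsFLP/+; FRT42D grh/FRT42D ubi-GFP females instead, shocking them as larvae at 37°C for an hour on two consecutive days, and hand-pick their GFP-negative embryos. Without maternal grh, ftz-lacZ may not show, so if far fewer than half stain, I'll record unstained embryos as of unknown zygotic genotype.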